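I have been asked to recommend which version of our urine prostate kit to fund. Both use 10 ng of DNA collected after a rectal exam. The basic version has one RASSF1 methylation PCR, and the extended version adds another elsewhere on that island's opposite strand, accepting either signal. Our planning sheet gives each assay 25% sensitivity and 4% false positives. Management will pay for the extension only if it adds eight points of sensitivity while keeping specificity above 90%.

In so little fragmented DNA, assays on different regions and strands draw on different tumor molecules, and often one draws none. The rectal exam does not eliminate that dropout. If I treated the second assay as a duplicate, I would enter no gain and might reject the better kit.

I will start from independence, which gives 0.25 + 0.25 − 0.25 × 0.25, or about 44%. Both assays depend on how much the tumor sheds, so I will credit only 0.7 of the improvement over one alone. That leaves about 38%, a gain of 13 points.

I also owe management the cost in false alarms. Two independent 4% rates give 7.8%, and the same discount leaves about 6.7%. Specificity near 93% passes, so I provisionally favor the extension.

My weak spot is the 0.7, which is poorly established and varies between pairs. Below about 0.43, we miss the sensitivity requirement. Before committing, I will request both assays on real case and control urines, divide the observed gain by the independence gain, and bootstrap patients to see how securely we clear that bar.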